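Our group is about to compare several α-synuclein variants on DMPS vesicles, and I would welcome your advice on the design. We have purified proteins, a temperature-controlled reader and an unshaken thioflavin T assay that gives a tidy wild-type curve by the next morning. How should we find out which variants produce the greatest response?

Give every variant at least 400 h, and keep the instrument available for 600 h. Sluggish variants may show nothing, or seem finished, for 200–300 h before reaching 50 times the wild-type signal or more. Stopping early can therefore invert your answer.

Leave a hundredfold detector headroom above wild type's plateau. Because steady fluorescence can conceal structural change, run circular dichroism at the start and every 200 h, adding electron microscopy at those later points. Only one laboratory's experience supports this timetable, so pilot your conditions through the slowest variant's last rise.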